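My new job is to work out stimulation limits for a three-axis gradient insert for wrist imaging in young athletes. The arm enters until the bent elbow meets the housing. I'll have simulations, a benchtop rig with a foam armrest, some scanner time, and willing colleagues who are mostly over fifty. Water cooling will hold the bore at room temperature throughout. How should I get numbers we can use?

Warmth being mistaken for tingling would be the natural worry, but the cooling rules it out. What bothers me is that the easiest measurement would use an unconfirmed position and the wrong population. With a hard stop on one side, positioning errors tend to accumulate on the other. If the threshold changes steeply along that direction, averaging more people just gives me a more precise wrong value.

Here the elbow is the stop, so arms on foam would probably sit short. My colleagues may also be less sensitive than the athletes. I suspect limits that are too high, but I can't deduce the direction of the position effect for a wrist, or which axis would suffer.

My reason for checking is the asymmetric head gradient. There, the left-right axis stimulates the face and can have a far lower threshold in the scanner than bench tests and simulations imply, even when the other axes roughly match. That threshold rises especially fast with age and withdrawal, about 20 mT/m per centimeter in one coil, and both probably contribute.

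I won't borrow that slope, or let two axes stand for three. I'll measure each in the scanner, with the real RF coil and 20–30 people of the athletes' ages. I'll locate a wrist landmark on localizers at deepest insertion, find first sensation at several rise times, and repeat 2 and 4 cm out. The limits will come from the intended ages at the most sensitive position used.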